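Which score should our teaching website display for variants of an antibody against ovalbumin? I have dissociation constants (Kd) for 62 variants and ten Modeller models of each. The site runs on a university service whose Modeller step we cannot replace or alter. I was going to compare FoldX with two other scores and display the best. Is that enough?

Rank the three scores on the models your site actually produces. Run RepairPDB before FoldX, average each variant's ten values for each score, and correlate the averages with ΔG = RT ln Kd.

A second builder matters when you could switch to it. For VRC01 antibody variants on two related antigens, Rosetta gives FoldX around twice the correlation that Modeller does. Your service is tied to Modeller, however, and you only need the best score for those models. Go ahead with your comparison and display the winner.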